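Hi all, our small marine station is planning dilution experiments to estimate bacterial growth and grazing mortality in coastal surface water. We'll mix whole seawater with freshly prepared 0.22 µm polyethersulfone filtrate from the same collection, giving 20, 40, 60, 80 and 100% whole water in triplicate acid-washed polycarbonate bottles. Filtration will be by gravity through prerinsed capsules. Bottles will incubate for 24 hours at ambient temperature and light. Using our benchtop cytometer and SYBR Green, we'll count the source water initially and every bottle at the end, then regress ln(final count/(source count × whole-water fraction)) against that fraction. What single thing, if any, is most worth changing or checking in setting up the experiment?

Let's start with what the regression assumes. We want dilution to reduce grazer encounters while leaving bacterial growth unchanged, and we need to know each bottle's starting abundance. Filtration can rupture cells and enrich the diluent, but gravity flow through prerinsed capsules already limits that. Grazing could saturate, but five levels in triplicate let us see marked curvature. Most viruses pass the filter, so we should read the slope as grazing and the intercept as roughly growth net of viral lysis, which suits our purpose.

Now let's look at the denominator. Source count times whole-water fraction is the starting abundance only if the filtrate contributes no cells. That is safe for most phytoplankton, but some small marine bacteria pass 0.22 µm membranes, and SYBR Green will count them and their descendants.

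Suppose the filtrate holds a proportion p of the source count. At whole-water fraction D, we really start with source × [D + p(1 − D)]. If those cells grow like the rest, our calculated daily rate is too high by ln[1 + p(1 − D)/D]. That error is zero in whole water and ln(1 + 4p) at 20%. For illustration, 1% passage adds 0.04 per day at the dilute end, while 5% adds 0.18. We would get higher apparent growth in more dilute bottles, which is the very signature of grazing, and both estimates would be inflated. With rates often a few tenths per day, that could matter. We don't know p for this water and these capsules, and tight triplicates won't reveal it because they share the same filtrate.

So the risk most worth removing is uncounted bacteria in the diluent masquerading as grazing. We should count every bottle immediately after mixing, with the same staining and gates used at the end, and regress ln(final/measured initial) against whole-water fraction. That costs us fifteen more cytometer samples.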